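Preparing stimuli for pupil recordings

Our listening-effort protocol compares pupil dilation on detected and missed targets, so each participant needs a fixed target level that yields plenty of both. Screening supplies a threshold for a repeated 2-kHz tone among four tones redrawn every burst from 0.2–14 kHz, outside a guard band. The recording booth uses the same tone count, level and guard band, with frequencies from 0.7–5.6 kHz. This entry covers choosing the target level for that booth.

The booth's masker spans just three octaves around the target, which can largely abolish easy segregation.

1. Allow roughly 20 dB above screening thresholds, because the few decibels predicted by density could leave almost no detections.
2. Estimate individual thresholds with otherwise identical maskers within a third of an octave of 2 kHz, because masking can reach on-frequency strength. Good screening performers may shift most.
3. Interleave screening and booth maskers, then set the level from the booth threshold, because the allowance has limited support.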